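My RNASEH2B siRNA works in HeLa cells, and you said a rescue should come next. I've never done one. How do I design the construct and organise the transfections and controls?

Express an siRNA-resistant RNASEH2B cDNA, knock down the endogenous gene, and ask whether your phenotype disappears. I'd use a stable HeLa pool, because transient transfection leaves many cells unrescued.

Check where your siRNA binds first. If it targets the 3′ UTR, the coding sequence alone is already resistant. Otherwise, introduce four to six silent changes across the site, especially opposite guide positions 2 to 11, avoiding rare codons. Ordering the gene synthesised is easiest. Use a lentiviral vector with a moderate or doxycycline-inducible promoter. Leave the protein untagged or add a small N-terminal tag, since the PCNA-binding motif is near the C terminus.

Transduce at an MOI of about 0.3, make an empty-vector pool alongside, and select for about a week, typically with 1 to 2 µg/ml puromycin. Then set up four conditions:

- Empty vector with control siRNA gives the baseline.
- Empty vector with RNASEH2B siRNA gives the phenotype.
- Resistant cDNA with control siRNA reveals overexpression effects.
- Resistant cDNA with RNASEH2B siRNA tests rescue.

Keep your working siRNA conditions, usually 10 nM with an assay at 48 to 72 hours. If the vector is inducible, add doxycycline to all groups a day before the siRNA. Run three independent experiments and compare the two knockdown groups directly.

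Blot each experiment to confirm that endogenous RNASEH2B falls while the transgene persists. Probe for RNASEH2A too, because the subunits stabilise one another and its recovery suggests the complex has reassembled.

For a quicker first look, transfect 0.5 to 1 µg of plasmid per six-well plate well a day after the siRNA, include a GFP marker, and score green cells 48 hours later. This works best for imaging or flow cytometry.

Reproducible partial rescue is common and still counts. If there is none, check resistance, expression level and nuclear localisation. The added subunit may also be short of its partners, so if it is insoluble or RNASEH2A stays low, try co-expressing RNASEH2A and RNASEH2C, with a partners-only control. If rescue still fails, suspect an off-target effect and test a second siRNA or a CRISPR knockout.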